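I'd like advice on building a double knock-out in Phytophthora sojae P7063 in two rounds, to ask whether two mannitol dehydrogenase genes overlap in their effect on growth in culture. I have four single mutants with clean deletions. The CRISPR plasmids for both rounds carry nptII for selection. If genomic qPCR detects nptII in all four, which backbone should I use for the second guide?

The customary move is to change markers whenever nptII is detected, but qPCR on DNA cannot show whether the gene still works. P. sojae mutants often lose resistance without losing that signal.

Grow your four lines through drug-free subcultures, then compare them with wild type and a resistant line on 50 μg/ml G418. Exclude even slight growers, since weakly resistant, transcript-positive recipients yield many false positives. Among the fully sensitive lines, choose one with no nptII transcript detectable by RT-PCR, using actin and the resistant line as controls.

An Avr1b-1 knock-out of P7063 meeting these conditions can be selected on G418 again for CRISPR gene replacement. How dependably that carries over to other loci isn't established, so split your protoplast batch. Give one portion the second-round DNA, including fresh nptII, give the other no plasmid, and plate both on G418. Colonies confined to the first portion support reuse. Purify them and genotype both loci.

Keep another marker in reserve in case no line has a clean background, and clone the second guide into your present backbone.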